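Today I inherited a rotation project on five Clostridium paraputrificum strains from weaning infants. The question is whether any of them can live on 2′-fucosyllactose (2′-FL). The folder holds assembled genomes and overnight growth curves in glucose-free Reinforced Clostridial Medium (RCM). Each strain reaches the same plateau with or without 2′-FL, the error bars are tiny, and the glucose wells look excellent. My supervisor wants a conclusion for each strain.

What would I need to defend a negative? Nobody measured the sugar, and every curve comes from one broth. Tiny error bars and good glucose wells would look the same if RCM were hiding the ability. It can do so for C. perfringens, which consumes 2′-FL in yeast-Casitone. I cannot assume that for another species, but I can find out.

I need RCM and yeast-Casitone side by side, each with 1% 2′-FL, no sugar, glucose and an uninoculated blank, plus a known consumer. I will read growth for 48 hours to catch slow starters. Most importantly, I will check whether the 2′-FL spot fades on thin-layer chromatography, with lactose and fucose standards to reveal mere splitting. A strain counts as a user if that loss comes with more growth or acid than its sugar-free control in either broth.

The genomes tell me when to keep going. For any negative with an intact GH95 fucosidase, I will check for both a signal peptide and a complete fucosyllactose transporter. Either justifies another medium. Otherwise, untouched sugar and a working positive control mean "use not detected" under these conditions.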